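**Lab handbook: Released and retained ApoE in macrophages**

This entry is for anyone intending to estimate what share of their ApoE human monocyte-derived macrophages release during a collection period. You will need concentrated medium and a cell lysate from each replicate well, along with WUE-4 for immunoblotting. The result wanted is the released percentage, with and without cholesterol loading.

Digest both the medium and the lysate with neuraminidase before comparing their bands. Sialic acid lowers the WUE-4 signal even on denaturing blots, and sialylation can differ between secreted and cell-associated ApoE. If the secreted pool carries more, an ordinary blot could understate the released share, although both samples come from one well.

The signal effect is known for ApoE3 from Huh-7.5 hepatoma cells, so this procedure includes a check for macrophages.

1. **Record what fraction of each well's medium and lysate you will load.** You need these fractions to scale the signals back to the whole well.
2. **Make two equal aliquots of every sample, including those from cells without added cholesterol.** Treatment can also change sialylation, so controls need the same preparation.
3. **Add neuraminidase to one aliquot and buffer alone to its partner.** The mock digest shows what the sample looks like after identical handling without enzyme.
4. **Incubate for one hour at 37°C, before adding SDS sample buffer.** This works for concentrated medium and is only a starting point for lysates.
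5. **Run the pairs together and probe with WUE-4.** Confirm that any upper bands collapse into a faster one. If they persist, adjust the digestion and repeat it before quantifying.
6. **Sum the ApoE bands in each lane and divide by the fraction loaded.** This gives whole-well signals, M for medium and L for lysate.
7. **Calculate 100 × M/(M + L).** Do this separately for digests and mocks, so that each percentage comes from samples prepared alike.
8. **Compare the two sets of results.** If digestion moves the percentage, or the cholesterol-to-control ratio, beyond the scatter of replicates, sialylation is affecting your macrophage comparison.

Enter the digested percentages as your result, and file the mock values beside them.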